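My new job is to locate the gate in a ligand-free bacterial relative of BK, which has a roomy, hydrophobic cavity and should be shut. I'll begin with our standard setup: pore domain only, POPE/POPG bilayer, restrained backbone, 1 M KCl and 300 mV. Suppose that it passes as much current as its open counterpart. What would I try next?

Before changing lipids or force field, I should notice that I'd be searching for a switch in something I've stopped from moving. If switching takes even a small displacement, the search will fail however long it runs.

In calcium-free BK, the inner helices have to close in slightly before water leaves and current drops, and mobile side chains aren't enough. My channel may do likewise, though kinship doesn't prove it. If so, I'd be overestimating its current, and might abandon the cavity when the gate is right there.

The next test, then, is whether the restraints are making a closed pore look open. I'll take both structures after 50 ns of restrained equilibration, lift every protein position restraint, and allow at least 200 ns without voltage for hydration and helix distances to stabilise. Five free 1 µs replicas at 300 mV will follow. If I'm right, only the ligand-free pore should tighten modestly and lose both water and current, without subunits separating or lipids intruding. Repeating with just the inner helices restrained should then preserve conduction.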